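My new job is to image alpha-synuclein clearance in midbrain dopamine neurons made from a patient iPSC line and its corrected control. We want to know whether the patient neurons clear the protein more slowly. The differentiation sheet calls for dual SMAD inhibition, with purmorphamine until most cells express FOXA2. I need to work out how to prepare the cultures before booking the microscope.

I need comparable midbrain identity in both lines, and that stopping rule could hide low EN1. Carrying purmorphamine on makes EN1-positive cells much commoner by day 13 in at least one human line, though the high FOXA2, LMX1A and OTX2 fractions don't budge.

I'll stain both lines for these markers. Wherever EN1 alone is low, I'll run 2 µM purmorphamine to the end of patterning beside the usual schedule. My imaging cultures will come from the schedule that repeatedly gives better day 16 EN1/LMX1A co-expression while retaining FOXA2 and OTX2.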